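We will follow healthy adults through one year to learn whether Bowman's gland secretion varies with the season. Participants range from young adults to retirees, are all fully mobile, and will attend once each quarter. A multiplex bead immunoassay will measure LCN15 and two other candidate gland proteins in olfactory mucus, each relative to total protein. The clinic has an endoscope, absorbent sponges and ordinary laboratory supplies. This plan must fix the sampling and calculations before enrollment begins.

The choice of collection method matters most, and our default will be a small head-down lavage. An endoscopically placed sponge looks more selective and gives more concentrated fluid, but neither feature establishes where its protein originated. It probably takes up mainly respiratory mucus, whereas pooled saline can reach olfactory patches deep in the cleft. We expect lavage to contain around ten times as much LCN15 per unit protein. A sensitive bead assay cannot correct the wrong mixture, and repeated sponge sampling could mistake a seasonal change in respiratory secretion for a gland effect.

1. We will begin with a pilot, because support for lavage is slight and confined to LCN15. Lavage and cleft sponges will be used in opposite nostrils, with sides randomized.

2. At every visit, we will also obtain respiratory mucus by leaving a sponge in the nostril for ten minutes.

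3. For lavage, the participant will kneel face down and rest their forehead on the floor. We will instill 1 mL of saline at 37°C into one nostril and time one minute. They will then stand and let the fluid drain into a tube. Upright or larger rinses will not be substituted.

4. Samples will go straight into liquid nitrogen and then into storage at −80°C.

5. After setting assay dilutions with a dilution series, we will divide each target concentration by total protein concentration to remove the effect of the saline.

6. We will calculate enrichment as (target/protein in the sample) ÷ (target/protein in respiratory mucus). For LCN15 in lavage, we expect values in the tens, and a low value will prompt a check of posture first.

7. Pilot enrichment will determine the method for the other two proteins, regardless of protein yield. Anyone unable to hold the position will be sampled by sponge and analyzed separately.

8. We will model log normalized concentration against season, with a random intercept for each participant. Age will be a covariate, since normalized LCN15 tends to be lower in older people.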